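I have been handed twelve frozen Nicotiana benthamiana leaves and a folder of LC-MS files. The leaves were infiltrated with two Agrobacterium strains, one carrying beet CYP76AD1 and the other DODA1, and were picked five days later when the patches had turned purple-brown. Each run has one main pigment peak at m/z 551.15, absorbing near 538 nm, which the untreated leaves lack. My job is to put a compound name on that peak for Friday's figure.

I nearly wrote betanin, but what added the glucose? Neither strain supplies a glucosyltransferase, so the leaf chose the position. I should expect mainly gomphrenin I, probably from a host enzyme glucosylating betanidin at position 6 instead of 5. Both isomers fit this mass and absorbance, so my files cannot decide.

I will run gomphrenin I from Gomphrena globosa flowers and betanin beside the extract on C18, confirm that they separate, and compare retention times. Spiked separately, the right standard should enlarge my peak without splitting it. The evidence behind my expectation is thin, so the label waits until then.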